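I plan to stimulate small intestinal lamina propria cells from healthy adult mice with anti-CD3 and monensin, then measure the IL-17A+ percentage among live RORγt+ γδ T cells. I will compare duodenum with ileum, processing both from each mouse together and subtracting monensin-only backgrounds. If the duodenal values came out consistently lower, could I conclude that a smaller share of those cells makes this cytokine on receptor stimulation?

**Reply**

Variation in gut flora between animals is the obvious objection, but pairing segments within each mouse deals with it.

Your design also reads a low response to a lone trigger, and that can understate what cells do when an additional cue is needed. This very population is an example: its IFN-γ scarcely appears without priming. Three hours of IL-23 before PMA, ionomycin and monensin brings it out, whereas IL-12 misses some of the cells making both cytokines.

That trap requires an output which the trigger cannot elicit alone. You are measuring IL-17A, which anti-CD3 does induce by itself, and your claim concerns that same stimulus. Go ahead without priming. A consistent paired difference would support your conclusion that proportionally fewer duodenal cells make IL-17A in response to anti-CD3.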